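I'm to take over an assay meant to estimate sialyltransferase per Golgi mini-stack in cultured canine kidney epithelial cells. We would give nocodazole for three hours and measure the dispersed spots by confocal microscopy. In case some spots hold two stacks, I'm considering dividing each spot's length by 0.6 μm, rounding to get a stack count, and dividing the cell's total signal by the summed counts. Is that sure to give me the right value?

A quick one-stack-per-spot analysis would undercount stacks and overstate the enzyme in each if any spots are pairs. That pairing is known in nocodazole-treated cultured endothelial cells, and even there results differ between labs. In my kidney cells, with a shorter treatment, it is only a risk.

So no, the length rule isn't sure to work. Its accuracy isn't established, 0.6 μm is an endothelial starting value, and splitting large single stacks would make my answer too low.

I'll first plot unbinned length against integrated intensity, using beads to judge blur. If a second group shows roughly twice the length and signal, I'll check some of its members by electron microscopy or super-resolution. Only with confirmed pairs will I try n = max(1, round(L/l)), where L is spot length and l is our own single-stack length. I'll then divide total signal by summed n, compare with single-sized spots alone, vary l and the threshold, and report the pair fraction.

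Without that confirmation, I'll leave the values uncorrected and report them per spot.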